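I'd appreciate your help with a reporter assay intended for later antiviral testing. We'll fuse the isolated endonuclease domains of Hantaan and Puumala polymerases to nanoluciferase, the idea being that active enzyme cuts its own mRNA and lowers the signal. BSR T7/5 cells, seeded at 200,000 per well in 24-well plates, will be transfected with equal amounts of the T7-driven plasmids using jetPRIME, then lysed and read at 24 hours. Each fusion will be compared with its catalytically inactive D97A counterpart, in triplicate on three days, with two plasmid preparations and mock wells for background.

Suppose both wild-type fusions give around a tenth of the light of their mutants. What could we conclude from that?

A tenfold drop requires roughly tenfold less reporter accumulation. If transcription and translation are unchanged, an illustrative mRNA half-life of three hours would need to fall to about twenty minutes. That is plausible for a cytoplasmic nuclease accumulating to thousands of copies per cell.

The isolated domain should also cut host RNAs, so toxicity deserves consideration. Death alone would require losing about 90% of the output of transfected cells within a day. Because the enzyme destroys its own message, its production is self-limiting, making that less likely than reduced expression. Any host damage would also depend on catalysis, so an inhibitor should still restore light.

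Saturation is another possibility. Roughly 100,000 expressing cells with a million reporters each would give about 2 nM nanoluciferase in 100 µl, enough to strain some readers. However, that would compress the brighter mutant signal and understate the difference. A lysate dilution would reveal it.

The result would support both domains being active in cells and suppressing reporter expression by about 90% through their catalytic sites, giving a useful tenfold window for inhibitor testing with D97A as the counterscreen. It would not establish selectivity for their own mRNA or equal intrinsic activity, since self-limitation compresses differences.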